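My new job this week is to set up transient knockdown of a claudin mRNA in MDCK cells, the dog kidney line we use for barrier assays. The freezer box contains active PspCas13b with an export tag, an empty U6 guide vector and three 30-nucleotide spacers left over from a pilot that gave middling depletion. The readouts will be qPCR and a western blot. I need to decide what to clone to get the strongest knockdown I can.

Guides transcribed from U6 sit mostly in the nucleus, even when their Cas13 partner is cytoplasmic. My enzyme and the mature claudin message are both outside it, so the pilot may simply have been short of guide where it mattered. That U6 is standard for Cas13b does not exempt me.

I will keep the protein and spacers and switch to a U1 cassette, whose transcripts are capped and exported. First comes the human U1 promoter, around 400 bp. Position +1 must be adenosine, because guanosine works less well and pyrimidines scatter initiation. Spacer and direct repeat follow, displacing the whole snRNA. I do not want stem-loop 4, or the Sm site that would pull my guide back in. I will close with the ten or so native downstream nucleotides and the 3′ box, with no polyadenylation signal.

I am extrapolating from human cells and mostly from reporters. To learn what I gain on an endogenous dog transcript, I will run every spacer from both promoters and give each promoter its own non-targeting control.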